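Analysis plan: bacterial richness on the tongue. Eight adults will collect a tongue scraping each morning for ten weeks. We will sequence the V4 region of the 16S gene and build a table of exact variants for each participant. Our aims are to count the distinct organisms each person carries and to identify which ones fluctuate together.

Reads come from gene copies, and one cell may hold several differing copies. Separate organisms sharing a niche can keep a flat ratio, while turnover among strains can make true copies drift. Within-person correlation will therefore only nominate pairs. We will classify both members and search complete genomes of their taxa and close relatives. Tightly covarying variants matching exactly at separate loci in one genome will be merged, even with autocorrelated residuals. Variants matching different taxa, and each other's genomes poorly, will stay separate. Close pairs lacking a shared genome will be counted both ways.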